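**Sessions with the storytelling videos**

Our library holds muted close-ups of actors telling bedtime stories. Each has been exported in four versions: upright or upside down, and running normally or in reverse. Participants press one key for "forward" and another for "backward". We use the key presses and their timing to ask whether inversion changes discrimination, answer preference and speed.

Give each orientation its own block.

1. Change orientation only at a break. Random mixing can itself create bias and speed differences, apparently because upright suggests "forward" and switching particularly slows inverted trials.
2. Start half the participants upright and half inverted, to balance practice and fatigue.
3. Shuffle equal numbers of forward and reversed clips within blocks, so answers stay unpredictable.
4. Expect better upright discrimination to remain while the bias and speed gaps shrink or vanish. Evidence is limited, so check by randomly assigning people to mixed or blocked sessions.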